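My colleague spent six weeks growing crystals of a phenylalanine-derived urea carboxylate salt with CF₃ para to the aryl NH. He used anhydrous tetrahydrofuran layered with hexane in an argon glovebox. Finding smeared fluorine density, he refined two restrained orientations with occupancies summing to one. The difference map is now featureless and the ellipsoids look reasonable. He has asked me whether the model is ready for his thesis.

His treatment is appropriate. With this class of basic salt, I would question the group's identity after weeks in wet solvent, where aryl CF₃ can hydrolyse to COOH. That history would justify looking for a planar carboxyl group and taking a mass spectrum of the liquor. His six weeks, however, were spent in anhydrous solvents under argon, without the water that hydrolysis needs. Rotational disorder is the natural reading, and his model accounts for the density. He should record the restraints and occupancies, run routine validation and include the structure.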